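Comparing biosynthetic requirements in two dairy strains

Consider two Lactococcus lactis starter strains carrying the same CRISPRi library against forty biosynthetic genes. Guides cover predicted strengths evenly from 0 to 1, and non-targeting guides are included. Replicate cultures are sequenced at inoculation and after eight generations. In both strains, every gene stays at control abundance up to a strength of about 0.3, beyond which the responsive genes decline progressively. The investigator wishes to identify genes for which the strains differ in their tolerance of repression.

A guide can reveal a difference between strains only if it leaves at least one of them above the fitness floor. For extremely sensitive genes, this may be true of the weakest guides alone. The area between the curves then understates the difference, and one must also compare fitted fitness at zero strength and combine the two hit lists.

The starter strains have no such genes. Nothing is depleted below a strength of 0.3, so a comparison at zero would set one harmless knockdown against another. The information lies in the progressive declines, which area summarizes well. The standard analysis is therefore appropriate.

First, convert each guide's counts to a log2 fold change over the eight generations, and subtract the median value of the non-targeting guides in the same culture.

Second, fit a curve for each gene in each strain. A convenient form is f(s) = B/(1 + exp(−H(s − M))), in which s denotes predicted strength, B the depletion plateau, H the steepness and M the midpoint. View the fits over the individual guides to confirm that they describe the data.

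Third, designate one strain as the reference. Evaluate f_test(s) − f_reference(s) on an evenly spaced grid from 0 to 1 and take the mean. This is the signed area, and it is negative when repression is more costly to the test strain.

Fourth, estimate a 95% interval by bootstrapping, drawing the same guides for both strains, resampling replicate cultures and refitting each time. Genes whose intervals exclude zero are candidates. Adjust across the forty tests if false discovery control is required.

Finally, plot each gene's mean fitted fitness in one strain against that in the other. Most points should follow the diagonal, and any general displacement should be considered when judging individual genes. Report candidates in order of area, with direction and uncertainty, and confirm the important ones in individual cultures.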